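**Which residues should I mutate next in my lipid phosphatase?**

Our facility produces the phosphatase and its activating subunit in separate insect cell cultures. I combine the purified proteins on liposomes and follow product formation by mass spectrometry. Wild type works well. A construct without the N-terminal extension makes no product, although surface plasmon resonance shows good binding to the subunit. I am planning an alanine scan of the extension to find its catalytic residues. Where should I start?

Before scanning, make the deletion and the subunit in the same cells. The subunit may protect newly made phosphatase from aggregation. Wild type might recover when the subunit arrives late, while the deletion stays inactive despite binding. Your sensorgrams and positive control would look just as they do now.

Co-express both wild type and the deletion with the subunit, tagging the phosphatase at its C-terminus. Capture the complexes, gel filter away aggregates, and measure both components against gel standards. Use equal phosphatase in the liposome assay and titrate in free subunit to a plateau. Run your separately made proteins alongside, with and without saturating subunit. Include subunit alone and a co-expressed inactive mutant, since insect cells have phosphatases too. Express each initial rate relative to wild type from the matching route.

If co-expression restores activity, the extension contains no essential catalytic residue and probably aids assembly. If a soluble, unaggregated complex remains inactive, your scan is worthwhile. How often such rescue occurs is unknown, so let this comparison decide.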